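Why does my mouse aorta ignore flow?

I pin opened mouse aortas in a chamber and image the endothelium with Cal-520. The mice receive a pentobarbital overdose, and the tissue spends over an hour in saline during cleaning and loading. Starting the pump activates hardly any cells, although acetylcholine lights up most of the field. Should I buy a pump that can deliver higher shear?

Before buying anything, confirm that saline really passes over the endothelium, and then look at your euthanasia drug. In rat carotids, the pentobarbital product Pentoject can nearly eliminate flow-evoked Ca²⁺ signals, while Euthatal at an equal dose leaves them intact. Washing does not cure this. Your bright acetylcholine response cannot exclude it either, because flow appears to work through the cells' own acetylcholine release, a step you skip by adding the agonist.

Kill a few mice with rising CO₂ under your approved protocol, and a few with your current product, noting its brand, manufacturer, batch and excipients. Using identical chamber settings, score the percentage of cells responding to flow alone and, separately, to acetylcholine.

If flow works only after CO₂, adopt CO₂ and set aside the earlier flow recordings. If it fails after both, go on to examine your shear level and saline. The evidence comes from one laboratory and does not cover mouse aorta, so you need this comparison to know whether it applies.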